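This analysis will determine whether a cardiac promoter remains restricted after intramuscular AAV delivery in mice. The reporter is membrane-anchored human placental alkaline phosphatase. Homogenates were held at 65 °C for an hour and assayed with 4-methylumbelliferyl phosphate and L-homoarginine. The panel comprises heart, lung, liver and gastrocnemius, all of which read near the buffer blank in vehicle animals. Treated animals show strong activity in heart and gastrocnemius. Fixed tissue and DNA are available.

A hasty report might dismiss the gastrocnemius signal as endogenous phosphatase and wrongly call the promoter heart-specific. Activity that survives heat and L-homoarginine is a concern in mouse kidney, where vehicle animals can read high too. This panel contains no kidney, and its vehicle readings are uniformly low. The standard analysis will therefore apply to all four organs.

Slopes will be converted to enzyme amounts against placental phosphatase standards and divided by protein content. Net activity will be the treated mean minus the vehicle mean for the same organ, reported with a 95% confidence interval and with the mouse as the unit of analysis. A clear excess in gastrocnemius will be reported as expression outside the heart.

Whole tissue and sections will be stained, with vehicle and positive controls, to locate the expressing cells. Silent organs, especially liver, will undergo vector genome qPCR. Those containing genomes will support promoter restriction, and those without will be listed as untested. Conclusions will cover only this capsid, dose and intramuscular route.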